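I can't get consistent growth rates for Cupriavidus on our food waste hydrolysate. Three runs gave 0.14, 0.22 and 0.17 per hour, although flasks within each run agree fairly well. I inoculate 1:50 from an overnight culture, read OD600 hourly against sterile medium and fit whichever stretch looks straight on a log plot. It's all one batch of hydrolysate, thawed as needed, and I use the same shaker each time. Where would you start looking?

I'd start with the fitting window, because you can test that today. Hydrolysates contain several carbon sources that get used in turn, so the curve can have more than one straight stretch, and choosing by eye may pick a different one each run. Overlay all three runs as ln(OD), shifted in time to meet at the same OD, and refit over one fixed range, say 0.1 to 0.5, with at least five points. If the rates converge, you have your answer.

If the slopes really differ, the inoculum is my next suspect, since flasks sharing a preculture would agree while runs would not. An overnight Cupriavidus culture can be at quite different stages from day to day, and 1:50 passes that variation on. Start from a fresh plate, grow a second preculture in the hydrolysate medium, harvest it at a set mid-exponential OD and inoculate to 0.05.

Third comes the thawed hydrolysate. One batch can still give different portions if it's sampled partly thawed, refrozen or left in the fridge. Thaw it completely, mix, clarify and freeze single-use aliquots. Check the pH of the finished medium every run, aiming for 6.8 to 7.0 with good buffering, because the organic acids in food waste become much more inhibitory as pH falls.

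To separate those two, run two independently grown precultures against two separately thawed portions on the same day, in duplicate. Whichever factor the rate follows is the one to fix. Add a flask of fructose mineral medium to this and future runs. If that also varies between days with a standardized inoculum, log the shaker's actual temperature and check that flask type and fill volume match.

Keep in mind that PHB granules raise OD without cell division, particularly once nitrogen runs short, so fit early and dilute samples reading above about 0.5. If the curves never give a convincing exponential stretch, follow total protein in washed pellets instead.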